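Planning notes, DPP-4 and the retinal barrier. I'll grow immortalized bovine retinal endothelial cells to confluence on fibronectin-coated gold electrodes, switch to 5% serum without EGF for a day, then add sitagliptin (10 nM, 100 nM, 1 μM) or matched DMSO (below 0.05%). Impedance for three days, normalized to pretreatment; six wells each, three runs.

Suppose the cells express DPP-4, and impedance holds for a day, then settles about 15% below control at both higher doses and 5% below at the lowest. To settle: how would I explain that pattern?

Let's put the doses beside the pharmacology. Sitagliptin inhibits DPP-4 half-maximally at roughly 20 nM, so we'd expect about one-third inhibition at 10 nM, 85% at 100 nM and nearly complete inhibition at 1 μM. If full inhibition costs 15% of the impedance, that predicts drops of roughly 5%, 13% and 15%, close to our pattern. The enzyme is blocked within minutes, so the day's lag points to something downstream, such as peptide accumulation or junction remodelling.

Could we be seeing toxicity or another target? That would have to be substantial at 100 nM yet no worse at ten times the dose, which is unlikely. The related enzymes DPP-8 and DPP-9 need far higher concentrations. Ageing medium and DMSO also affect the controls, so they don't explain the separation.

We should also ask whose DPP-4 we are inhibiting, because serum carries a soluble form. It could contribute appreciably even at 5% serum, so expression alone doesn't identify the cells' enzyme as the relevant pool. That affects where we place the target, but leaves DPP-4 inhibition as the explanation.

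Finally, impedance reflects attachment and cell shape as well as junctions. In a confluent endothelial sheet, a modest, sustained drop is reasonably read as a looser barrier, although 15% less impedance doesn't mean 15% more permeability.

So we'd explain the pattern as a delayed, modest weakening of the barrier through DPP-4 inhibition, partial at 10 nM and nearly saturated by 100 nM. Longer survival of a substrate such as SDF-1 is a plausible link, though these data don't identify it. Repeating the effect with an unrelated inhibitor such as linagliptin would strengthen the target assignment, while tracer flux and claudin-5 or VE-cadherin staining would test the junctional explanation.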